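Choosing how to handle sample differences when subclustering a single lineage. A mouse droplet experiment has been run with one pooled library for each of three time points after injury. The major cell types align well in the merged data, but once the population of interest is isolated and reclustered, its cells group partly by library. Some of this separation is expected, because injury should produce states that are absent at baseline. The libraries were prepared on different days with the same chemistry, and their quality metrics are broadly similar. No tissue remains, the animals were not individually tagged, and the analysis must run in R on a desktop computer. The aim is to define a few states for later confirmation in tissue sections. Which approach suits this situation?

I'd cluster without integration first, then use Harmony as a check. Library and time point are confounded, so correction can erase real injury states.

1. Reselect about 2,000 variable genes within the lineage, excluding mitochondrial, ribosomal protein, sex, dissociation and rRNA-associated genes (Gm42418, AY036118, Lars2). Also leave out Malat1, Cmss1 and Cdk8, which can vary by library and mimic a time-specific state.
2. Exclude genes that shift similarly by library across unrelated lineages (twofold is a reasonable starting cutoff), sparing plausible injury programs, then cluster on about 20 PCs at resolution 0.3 to 0.6.
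3. Repeat with Harmony on library, with theta around 1. Favor this version if known subtypes otherwise remain duplicated by library.
4. Prioritize states found both ways, but retain time-specific ones with coherent, lineage-specific markers.

Choose two or three markers per state from uncorrected expression, and confirm them in sections from at least three new animals per time point.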